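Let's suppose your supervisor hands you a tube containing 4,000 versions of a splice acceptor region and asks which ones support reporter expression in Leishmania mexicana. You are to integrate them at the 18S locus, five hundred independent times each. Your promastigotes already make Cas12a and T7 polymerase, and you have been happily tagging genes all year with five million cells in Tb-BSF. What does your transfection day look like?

Done your usual way, it involves several hundred cuvettes. Cutting with Cas12a is only one of two gains available. The other is Lonza's Basic Parasite Nucleofector kit, worth about twentyfold over your buffer with the very same pulse.

So use both, and pack the cells in. Put 10⁸ cells in kit reagent, with ten micrograms each of linear donor and crRNA template, into the kit cuvette, making 120 microlitres. Run X-001 on the Nucleofector 2b. At about one percent, two cuvettes supply your two million. That figure comes from one laboratory, so confirm it by limiting dilution.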